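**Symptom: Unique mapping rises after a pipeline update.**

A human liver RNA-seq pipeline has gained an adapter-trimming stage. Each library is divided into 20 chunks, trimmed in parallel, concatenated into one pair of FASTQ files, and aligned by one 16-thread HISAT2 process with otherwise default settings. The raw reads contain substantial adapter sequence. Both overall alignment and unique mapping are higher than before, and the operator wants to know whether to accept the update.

HISAT2 reuses splice sites learned from earlier reads within a process. When chunks are aligned independently, each process can miss alternative placements and report multimapped reads as unique. Here, the chunks are rejoined before alignment, and all 16 threads share one process's junctions, so that cause is absent.

Read the increase in the usual way: removing adapters lets more reads align. Confirm that adapter content has fallen, that mates remain paired and that few reads were discarded. If those routine checks pass, accept the update.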